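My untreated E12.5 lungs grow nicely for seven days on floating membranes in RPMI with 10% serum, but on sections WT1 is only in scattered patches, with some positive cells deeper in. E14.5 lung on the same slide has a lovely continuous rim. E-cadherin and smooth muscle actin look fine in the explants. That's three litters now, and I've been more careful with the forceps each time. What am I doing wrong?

Probably nothing. After a week in these conditions, WT1 can stop outlining the mesothelium even in healthy lungs. ALDH1A2 becomes unreliable too, so adding it is no safeguard. Your E14.5 rim shows that the stain works, and the same result despite gentler handling argues against the forceps.

It isn't clear when this starts, or whether the cells are lost or just change expression. To check, fix two or three lungs at days zero, one, three and five, processing them identically, and stain for WT1 with cytokeratin and podoplanin, which also need validating in explants.

- If the rim fades gradually and the other markers go too, the cells could be lost, spreading onto the membrane or changing identity. You could compare your medium with 1% serum and serum-free DMEM/F12 plus ITS, and keep a thin film of medium over the tissue, though neither is sure to help.
- If the surface keeps the other markers, the mesothelium is probably there but has turned WT1 down. That also happens in vivo towards birth, so add an E18.5 lung for comparison.
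- If there are gaps at day zero, suspect dissection or processing. Transfer by pipette, and embed cultured lungs on their membranes in agarose.

The deeper cells could be other cells switching WT1 on, mesothelial cells that have moved inward, or just a folded surface cut obliquely. Adjacent sections will reveal folds, but proving migration needs a label, such as a Wt1-CreERT2 pulse at the start.

For now, record day-seven mesothelium as not assessable, and don't count patchy WT1 as damage or a treatment effect. If your experiment needs an intact mesothelium, end it at the last time point with a continuous rim, or use uncultured lungs.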